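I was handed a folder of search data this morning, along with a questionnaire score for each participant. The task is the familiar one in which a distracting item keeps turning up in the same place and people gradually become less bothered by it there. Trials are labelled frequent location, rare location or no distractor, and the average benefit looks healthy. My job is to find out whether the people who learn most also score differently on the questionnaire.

What would give someone a large benefit? They might learn well, or they might be so distractible that they have plenty of slowing to remove. A plain correlation mixes these together, so I need the no-distractor trials I was about to discard.

From mean correct response times, I'll define suppression S as rare minus frequent, and capture C as rare minus absent. Since both contain the rare mean, they share noise. I'll handle that by fitting all three conditions and the questionnaire, Y, in a hierarchical model with correlated participant effects. For every posterior draw, I'll save rSY and its adjusted version, (rSY − rSC × rCY) / √[(1 − rSC²)(1 − rCY²)], then report both with intervals. If adjustment erases the association, I can't tell learning from distractibility.

Does S even rank people consistently? I'll average thousands of random within-condition split-half correlations, applying 2r/(1+r). But a handful of extreme people could supply nearly all that consistency. I'll run minimum covariance determinant on the odd and even scores, flag squared distances beyond 13.8, and give reliability and correlations both ways. Any claim about learning has to survive this too. And if hardly any reliability remains, finding no association settles nothing.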